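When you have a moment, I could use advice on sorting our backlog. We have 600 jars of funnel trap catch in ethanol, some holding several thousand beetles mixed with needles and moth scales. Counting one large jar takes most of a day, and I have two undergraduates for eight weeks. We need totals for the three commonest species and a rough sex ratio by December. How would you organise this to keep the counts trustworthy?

I would count small jars completely and subsample large ones by weight. You have about 480 productive hours, so aim for an average of 30 minutes per jar, leaving time for training and checks.

Spend the first week ranking jars by size, building a reference set and testing the method on about six large jars that you also count fully. Rinse each catch through stacked sieves under ventilation, with a coarse mesh for needles and a fine one that retains your smallest species while passing scales. Check the debris for beetles, and pick out large bycatch.

Count everything below about 300 beetles. For larger catches, drain and blot for a fixed time, weigh the whole, then mix and immediately weigh out three portions of roughly 100 beetles, each pinched from several places. Count each species and scale up by weight, which also accounts for evenly mixed debris. Counting 100 of a species gives about 10% standard error, so add portions for scarcer ones. If the pilot estimates regularly miss by more than 15%, or run consistently high or low, spread the catch on a gridded tray and count random squares instead. Photographs with ImageJ are faster only if the beetles are clean, separated and distinguishable by size.

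Sex a random 20 to 30 per species from jars spread across treatments, sites and dates, and weight the results by catch. About 400 per species gives roughly five percentage points either way, somewhat worse if jars differ greatly. Confirm early that external characters work, because dissection would change your budget.

Give both students jars from every treatment in random order, with treatments concealed. Have them blindly recount 5 to 10% of each other's subsamples, and check identifications yourself weekly. Record raw weights and counts, and keep subsamples in ethanol with pencil labels. Review the pace after week two, and if you are behind, drop whole replicate blocks or pool adjacent dates within traps.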